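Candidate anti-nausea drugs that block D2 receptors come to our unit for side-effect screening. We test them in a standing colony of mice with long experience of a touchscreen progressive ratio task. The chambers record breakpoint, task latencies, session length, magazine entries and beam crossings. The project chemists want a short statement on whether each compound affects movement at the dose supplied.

1. Make one prediction for task scores and another for spontaneous activity. Weak dopamine blockade can reduce roaming while sparing rehearsed actions, including reward collection, so normal latencies cannot clear a compound.

2. Convert front, rear and magazine counts to separate rates per minute, because session lengths vary. Compare these with the compound's own vehicle sessions, because baselines drift.

3. Flag reduced rates even when breakpoint is normal. Try a longer delay before increasing the dose, since task effects may emerge later.

4. Report where the reduction occurred. A fall only near the screen suggests less engagement, while a fall in every zone suggests general motor suppression.

5. Run a second D2 antagonist to see whether the pattern is shared. Evidence that activity changes first is limited, so this also checks the ordering in our colony.

6. Give the chemists separate statements about movement and performance. Do not infer brain entry from reduced activity, because effects elsewhere in the body can also make a mouse move less.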